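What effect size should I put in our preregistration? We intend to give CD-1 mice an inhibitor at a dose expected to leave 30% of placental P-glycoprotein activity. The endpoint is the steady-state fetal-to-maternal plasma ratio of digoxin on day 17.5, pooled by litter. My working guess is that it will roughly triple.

Tripling assumes that the pump governs nearly all of the probe's passage. The more that flows through a side entrance, the less the ratio depends on pumping.

Mouse placenta probably offers digoxin such an entrance. Gap junctions couple its two syncytial layers, apparently carrying narrow, poorly permeable drugs past the P-glycoprotein between them. The expected fold change is R/[1 + a(R − 1)], where a is remaining activity and R is the knockout effect. Digoxin's R is only about 1.4, so expect 1.25-fold, which could make an effective inhibitor look useless.

Register paclitaxel instead. It is bulky and lipophilic, with an R near 7.5, predicting about 2.5-fold. Start with 3 µg/h subcutaneously for 48 hours and check that levels have settled. Since it is highly protein-bound, specify unbound ratios, using equilibrium dialysis of maternal and fetal plasma from both arms.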